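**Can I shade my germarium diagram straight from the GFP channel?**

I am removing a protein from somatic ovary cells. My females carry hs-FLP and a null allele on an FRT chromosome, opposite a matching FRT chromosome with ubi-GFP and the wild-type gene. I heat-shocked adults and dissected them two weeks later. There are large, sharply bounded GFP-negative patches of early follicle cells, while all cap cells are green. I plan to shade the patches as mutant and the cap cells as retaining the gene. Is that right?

**Best answer**

Yes, that is the standard reading, and it fits your experiment.

You would need to question a GFP-based diagram if you were removing the protein by Gal4-driven RNAi. In that setting, a little Gal4 can silence a gene without producing visible reporter. With c587, for instance, cap cells can lose protein along with the labeled escort and early follicle cells, even when flies are kept at 18°C until an adult shift to 29°C.

You made mitotic clones, however, with GFP on the chromosome arm carrying the functional allele. The recombination and division that leave a cell without GFP also leave it homozygous for the null. There is no hairpin to act in other cells. Adult cap cells also do not normally divide, which fits their staying green.

Go ahead and outline the GFP-negative cells, using a nuclear stain and adjacent optical sections to confirm the borders. Shade them as homozygous mutant, mark the cap cells as retaining the gene, and use green follicle cells at the same stage for comparison.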